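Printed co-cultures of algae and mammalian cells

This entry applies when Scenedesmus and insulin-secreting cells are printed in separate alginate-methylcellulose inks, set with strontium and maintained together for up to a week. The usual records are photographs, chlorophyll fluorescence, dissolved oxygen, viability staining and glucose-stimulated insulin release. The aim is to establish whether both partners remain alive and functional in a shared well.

Fluorescence readings come from algae that have passed through printing, crosslinking and a medium change, so they reflect handling as well as culture conditions. Going directly from strontium to RPMI-based medium can kill initially normal-looking algae over several days. Step 4 prevents this and matters most.

1. Make TRIS-phosphate (TP) medium with 0.75 g/L sodium nitrate in place of ammonium chloride, which harms mammalian cells.
2. Mix three parts RPMI with one part TP, since equal parts lower mammalian viability. Keep serum, supplements and algal trace elements at full strength. Use 100 µg/mL ampicillin, because penicillin/streptomycin damages the algae.
3. Print the inks close together with minimal contact, as touching may reduce algal survival. Crosslink in 70 mM SrCl₂ for ten minutes.
4. **Remove the bath and immediately immerse the entire construct in TP for five minutes.** A short rinse leaves most photosynthetic activity unprotected. Strontium phosphate precipitation is no reason to omit this step, as TP holds less phosphate than RPMI. Plain buffer is an untested substitute.
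5. Exchange the TP for the mixed medium. Incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s. Continuous white light can kill most beta cells within a day.
6. On days one, four and seven, assess greening and yield in soaked, unsoaked and TP-only algal constructs. Yield is (Fm′ − F)/Fm′, where F is steady fluorescence under illumination and Fm′ is the peak during a saturating pulse. Recovery can take four to seven days, so consult dissolved oxygen before discarding a slow batch.
7. Check mammalian viability with and without step 4. The insulin stimulation index can appear acceptable even when most cells have died.

The protection is unexplained and known for only one strain in this blend. Repeat step 6 for other algae, other crosslinkers or unblended RPMI. Constructs remaining in algal medium need no separate soak.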